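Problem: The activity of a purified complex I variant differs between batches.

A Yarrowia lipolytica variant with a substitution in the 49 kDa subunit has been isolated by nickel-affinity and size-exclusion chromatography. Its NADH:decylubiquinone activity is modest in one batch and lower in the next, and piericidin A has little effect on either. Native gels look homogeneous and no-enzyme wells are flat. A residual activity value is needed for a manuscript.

The telling detail is that the rate both varies by batch and ignores piericidin. This suggests carryover of NDH2, the alternative NADH dehydrogenase, which can pass through both columns and supply nearly all of an inactive variant's signal. Neither native gels nor blanks exclude it. The remedy is to assay with deamino-NADH (dNADH), a substrate for complex I that NDH2 scarcely accepts.

1. Examine every batch, including wild type, by SDS-PAGE. Look for an extra band near 60 kDa, which mass spectrometry can identify.
2. Make up 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and hold it at 32 °C.
3. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A.
4. Initiate with 200 µM dNADH, and set up matching NADH wells.
5. Fit the linear fall in A340 minus A380. Divide |ΔA/min| by (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL) to obtain µmol/min/mg.
6. Attribute insensitive activity found only with NADH to NDH2.
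7. Compare the dNADH rate with inhibited wild type. If they match and piericidin has no effect, report no activity above background. This floor can be about 0.5 µmol/min/mg, but measure it yourself. If the inhibited rate lies clearly above it, confirm resistance by titration.
8. Report content separately, using 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide with piericidin present (A400 minus A450, 3.16 mM⁻¹ cm⁻¹). Do not normalize near-background rates to content, as this magnifies the background.

Avoid a fixed correction, because contamination varies. Subtracting the piericidin-insensitive rate is also unsafe, since it would erase the activity of a truly resistant variant. Return to NADH only if both donors agree in rate and inhibitor sensitivity for every preparation. If the variant proves inactive, seek spectroscopic or structural evidence before calling the residue catalytic.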